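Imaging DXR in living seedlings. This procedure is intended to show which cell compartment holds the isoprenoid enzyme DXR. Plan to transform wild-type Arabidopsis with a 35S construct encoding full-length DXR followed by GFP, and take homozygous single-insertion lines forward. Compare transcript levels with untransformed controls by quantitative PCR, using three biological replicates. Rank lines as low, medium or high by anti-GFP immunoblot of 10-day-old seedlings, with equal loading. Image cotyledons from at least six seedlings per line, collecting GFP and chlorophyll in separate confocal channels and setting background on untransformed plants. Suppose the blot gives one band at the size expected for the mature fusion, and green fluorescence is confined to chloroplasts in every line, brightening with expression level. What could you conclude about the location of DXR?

If this assignment later proved wrong, the cause would have to be something your blot and imaging controls cannot see. One candidate is that GFP inactivates DXR, since nothing here measures activity. But the destination is set by the N-terminal transit peptide, and the protein crosses the envelope unfolded, before activity is relevant. Your tag is at the other end, and GFP does not enter chloroplasts by itself. Even a dead enzyme would therefore report its targeting correctly. The single mature-sized band also supports import and processing, and argues against free GFP supplying the signal.

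The other candidate is that 35S expression misrepresents the native distribution, or that a small pool elsewhere goes unseen. Overexpression would more plausibly saturate import and leave precursor outside than create exclusive chloroplast targeting. You see the same location from low to high expression, with no precursor band. Chlorophyll bleed-through is equally unconvincing, because you set background on untransformed plants and the green signal follows fusion abundance. A minor pool below detection remains possible, but it would not change the main location.

You can conclude that DXR is targeted to chloroplasts in Arabidopsis cotyledons, with no detectable fusion elsewhere, consistent with its role in the plastid MEP pathway. These data do not establish its position within the chloroplast or show that the fusion is active. Complementing a dxr mutant would support the latter claim, but you do not need it to assign the compartment.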